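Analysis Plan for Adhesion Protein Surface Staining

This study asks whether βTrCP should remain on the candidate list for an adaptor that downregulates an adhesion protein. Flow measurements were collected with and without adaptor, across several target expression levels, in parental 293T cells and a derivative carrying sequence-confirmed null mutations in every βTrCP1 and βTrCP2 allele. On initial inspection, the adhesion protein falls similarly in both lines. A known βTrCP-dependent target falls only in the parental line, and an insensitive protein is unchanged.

The customary analysis drops a ligase when interfering with it fails to rescue the target. That rule is unsafe when the interference comes from an F-box-deleted construct, which can rescue a control while missing another dependent substrate. It is also unsafe after knockdown or loss of a single paralog, where enough activity may remain. Here, every allele of both paralogs is disrupted, and rescue of the known target confirms loss of function. We will therefore apply the customary rule.

For each line, replicate and target level, we will calculate fold downregulation as surface signal without adaptor divided by surface signal with adaptor. A value of one denotes no effect. We will report these ratios with confidence intervals for the adhesion protein and both controls.

If the completed analysis confirms comparable downregulation in the two lines, we will conclude that βTrCP is not required for this effect in these cells. Work will then proceed to other ligases. No add-back lines are needed for that decision, because there is no lost downregulation of the adhesion protein to restore.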